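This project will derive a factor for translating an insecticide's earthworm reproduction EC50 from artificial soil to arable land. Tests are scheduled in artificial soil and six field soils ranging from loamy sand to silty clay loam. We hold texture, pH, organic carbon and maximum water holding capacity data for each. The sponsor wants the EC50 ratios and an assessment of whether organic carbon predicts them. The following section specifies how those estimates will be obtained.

Most people would run every soil at 50% of capacity and regress the ratios on carbon. However, finer soils could then be dry enough to curb reproduction, and drought stress could enter both the factor and the slope. We will therefore equalize matric potential before generating any EC50.

1. Measure dry bulk density and water retention on triplicates packed to test density, covering suctions from 1 to at least 320 hPa, and fit van Genuchten curves.

2. Adopt the artificial soil's potential at 55% of capacity, approximately −40 hPa (pF 1.6).

3. Convert each corresponding volumetric content to a gravimetric target by multiplying by water density/dry bulk density. Field soils may require 65–80% of capacity.

4. Dose the nearly dry soil, then top up each vessel, counting existing and dosing water. Hold moisture within 10% of target.

5. Compare control reproduction, since support for this setting is limited.

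We will then calculate field-to-artificial EC50 ratios and regress their logarithms on carbon. Severalfold differences may remain, and pH may also contribute.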